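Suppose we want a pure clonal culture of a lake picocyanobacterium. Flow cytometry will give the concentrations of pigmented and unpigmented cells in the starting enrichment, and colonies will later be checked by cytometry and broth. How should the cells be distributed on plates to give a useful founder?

Calling a lone pour-plate colony pure confuses one cyanobacterial founder with an absence of companions. In marine picocyanobacteria, such colonies are often contaminated.

Consider separate drops instead. With randomly dispersed cells, 10 µL at 125 cyanobacteria/mL averages 1.25 cyanobacteria, so a distinct colony is probably clonal. If heterotrophs form a fraction f of all cells, each drop averages m = 1.25f/(1 − f) of them, and contains none with probability exp(−m). That is about 30% at f = 0.5 and nearly 90% at f = 0.1. Attached bacteria worsen these odds.

So lower f first, then dilute. Sparse cyanobacteria may need helpers, however, and helpers must stay out of the pick. Hence put 100,000 helpers/mL in 0.3% agarose medium, cover with a 0.2 µm polyethersulfone filter, and dry the drops completely on top. Whether drying also blocks swimming contaminants is unsettled.

This works for some marine strains; a lake version, with freshwater medium and helper, needs testing beside dense spots and a pour plate. Incubate sealed for four to six weeks, screen many picks both ways, and replate contaminated ones.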